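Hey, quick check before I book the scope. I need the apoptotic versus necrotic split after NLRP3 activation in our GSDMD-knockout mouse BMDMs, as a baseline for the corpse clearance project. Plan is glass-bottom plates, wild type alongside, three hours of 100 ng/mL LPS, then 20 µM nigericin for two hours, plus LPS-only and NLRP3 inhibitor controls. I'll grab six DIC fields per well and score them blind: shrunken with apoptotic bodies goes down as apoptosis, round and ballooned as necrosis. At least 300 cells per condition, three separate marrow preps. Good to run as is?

Is the sampling enough? Three hundred cells gives a margin of about six percentage points, and three preps capture biological variation. Blinding and the controls look sound. The priming and nigericin doses are ordinary.

So does shape at two hours tell me how a cell died? In wild type, mostly yes. Caspase-1 cleaves GSDMD, and cells balloon within roughly an hour. Without GSDMD, the inflammasome still assembles. Caspase-1 and ASC-associated caspase-8 then activate caspase-3, so I expect apoptosis.

How long will it look like apoptosis? The scoring assumes that shrunken cells persist for hours. This route is much faster. Specks can form within 15 to 30 minutes, and executioner caspases can follow within tens of minutes. Caspase-3 can also cleave GSDME, giving one route to early membrane failure. I would expect many cells to shrink or bleb briefly, then swell, sometimes without making clear apoptotic bodies. A cell that starts dying at 40 minutes has another 80 to change appearance. By your endpoint, it could look much like a pyroptotic wild-type cell.

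Would the controls expose that? No, they show that death depends on NLRP3, but not what preceded ballooning. Would one earlier snapshot fix it? Only partly, because cells start at different times. The order matters for clearance, since an intact apoptotic corpse and a leaking one present different signals.

I wouldn't run it as is. I think it likely that endpoint DIC would undercount apoptosis and score rapid secondary necrosis as primary necrosis. Keep the treatments, but book a time-lapse from nigericin addition, imaging every three to five minutes with a caspase-3/7 reporter and a membrane-impermeant dye. Score reporter activation with dye exclusion as apoptosis, activation followed by dye entry as secondary necrosis, and dye entry first as primary lysis.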